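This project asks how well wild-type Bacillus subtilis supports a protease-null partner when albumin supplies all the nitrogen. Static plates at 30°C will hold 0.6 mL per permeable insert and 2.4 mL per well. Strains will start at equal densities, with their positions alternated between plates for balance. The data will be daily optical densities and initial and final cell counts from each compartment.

Every plate will first be assigned its starting non-producer fraction, calculated as mutant density times mutant volume, divided by the sum of density times volume for both strains. The two orientations give 0.2 and 0.8 and will be analysed separately. We expect rescue at 0.2 and possibly no measurable growth at 0.8, because mutants withdraw nutrients that only the wild type pays to release. Pooling orientations would average these opposite outcomes.

To separate ratio from position, additional plates will keep producers in the well while densities set fractions of 0.1, 0.2, 0.5 and 0.8, each at three albumin concentrations. This also checks whether the expected decline applies here. Evidence across species is inconsistent, and mixtures sometimes reach or exceed producer-only yields.

The primary outcome will be plateau yield, summed as density times volume over both compartments. We will allow nine days initially and extend any culture still rising. The secondary outcome will be final mutant fraction divided by initial fraction.

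We will infer suppression only if producers grow better opposite cell-free medium and both strains grow in matching glutamate controls.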